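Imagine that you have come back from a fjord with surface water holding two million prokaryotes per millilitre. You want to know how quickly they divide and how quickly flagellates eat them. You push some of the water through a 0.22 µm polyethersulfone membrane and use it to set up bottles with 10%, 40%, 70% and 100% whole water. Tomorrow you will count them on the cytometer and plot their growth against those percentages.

How many cells are in each millilitre of your most dilute bottle tonight? You may say 200,000, but expect about twice that. Around a tenth of coastal prokaryotes go straight through that filter, and filtrate fills nine-tenths of your bottle.

So write down N₀ = N × [D + (1 − D) × f]. Here N is the fjord abundance, D is the share of whole water, and f is the share of cells getting through. For this membrane, assume 0.12, give or take 0.03. Other materials differ. You get 416,000 cells per millilitre. If nothing grew overnight, your first answer would still tell you that the population had doubled! That false growth shrinks as D rises, which tilts your line and makes grazing look stronger too.

Now, 0.12 is only a starting guess from a thin coastal record. Get your own figure by dividing the filtrate count by the whole-water count, with the membrane and volume you really use. Do it for each new collection, because you cannot reliably predict it from the water. These cells are tiny and mostly stain weakly, so make sure your threshold includes them. And please do not subtract them as a blank, because they are part of your population.

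Then count each bottle as soon as you have mixed it, and see whether the formula agrees. Tomorrow, take the natural log of the final count over that measured start, and divide by elapsed time. Leave D on your horizontal axis, since it still tracks the grazers.

Finally, incubate one bottle containing only filtrate, because those cells can divide. They are also a selective sample, with extra Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so diluting changes who is present. Could you use a finer filter? You could, but count what comes out, since even 0.1 µm lets some bacteria by.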